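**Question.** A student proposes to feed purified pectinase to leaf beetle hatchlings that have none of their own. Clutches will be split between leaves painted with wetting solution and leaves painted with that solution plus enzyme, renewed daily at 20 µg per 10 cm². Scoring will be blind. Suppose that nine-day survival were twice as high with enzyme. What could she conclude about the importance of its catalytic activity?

**Model answer.** Her control leaves out the whole molecule, whereas her claim is about one thing the molecule does. Such a design pools the specific action with everything that a similar molecule would have done in its place.

The same gap misleads people who identify cells with fluorescent antibodies. Mast cells bind antibodies regardless of their target, so against a tube with the antibody omitted they seem to carry markers that they lack. An irrelevant antibody reveals the error.

Her wetting solution is that tube with the antibody missing. Treated larvae receive both catalysis and a freely available protein, while the others must rely on protein inside cells that they open poorly. She could conclude that the preparation helps, but attributing the full doubling to catalysis would inflate its importance.

Hatchlings with this defect are partly rescued by very small amounts of surface protein, even boiled enzyme, probably because it nourishes them. She should include boiled pectinase, checked for inactivity, and an unrelated protein such as serum albumin, each at 20 µg per 10 cm² daily in the same solution. Both should fall between her original groups, so she needs enough larvae to resolve gaps about half as wide. Albumin against wetting solution would measure the nonspecific rescue. A claim about catalysis would rest on active enzyme beating boiled.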